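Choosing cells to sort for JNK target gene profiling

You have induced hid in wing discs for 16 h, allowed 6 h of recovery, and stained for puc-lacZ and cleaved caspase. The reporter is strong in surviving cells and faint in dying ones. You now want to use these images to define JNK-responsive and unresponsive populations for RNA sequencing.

Repeat the map before calling dying cells unresponsive. Long induction plus recovery depletes their reporter, so your negative population could contain cells that activated JNK. Give 6 h at 30 °C and 6 h at 18 °C, which should label dying cells as well as survivors, and compare with identically shifted discs lacking hid. Keep the recovery, because the reporter barely rises by the end of a short pulse. These timings are approximate, so confirm them by staining before sorting. If extensive death still accompanies labeling only in survivors, shorten the pulse again.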